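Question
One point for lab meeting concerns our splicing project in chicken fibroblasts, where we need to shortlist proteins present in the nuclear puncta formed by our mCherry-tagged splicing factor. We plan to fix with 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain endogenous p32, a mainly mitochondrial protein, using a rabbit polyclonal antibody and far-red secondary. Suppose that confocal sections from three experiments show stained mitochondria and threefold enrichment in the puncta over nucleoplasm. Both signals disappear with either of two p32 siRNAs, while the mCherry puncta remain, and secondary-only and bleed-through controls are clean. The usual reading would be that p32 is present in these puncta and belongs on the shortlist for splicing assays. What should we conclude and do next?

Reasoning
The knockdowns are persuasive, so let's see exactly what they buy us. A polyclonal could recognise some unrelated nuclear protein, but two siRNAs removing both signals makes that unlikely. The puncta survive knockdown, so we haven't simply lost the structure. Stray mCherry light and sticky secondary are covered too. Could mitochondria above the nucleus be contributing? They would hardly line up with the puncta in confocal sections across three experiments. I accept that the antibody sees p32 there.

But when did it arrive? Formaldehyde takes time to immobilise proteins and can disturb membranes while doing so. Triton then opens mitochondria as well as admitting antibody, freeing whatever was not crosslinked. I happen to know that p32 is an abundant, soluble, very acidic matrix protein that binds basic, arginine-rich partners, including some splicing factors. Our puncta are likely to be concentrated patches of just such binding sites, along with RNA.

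Those sites would attract p32 in a living nucleus too, however, so the chemistry gives us no reason to prefer an artefact. The order of our protocol matters more. Triton arrives only after 4% paraformaldehyde has crosslinked the cells, and the mitochondria still hold their p32 afterwards. With no sign of failed fixation, movement during preparation is just the small residual caveat that comes with immunostaining, and I wouldn't build a reporter to chase it before making a shortlist.

Do we need to show that this antibody works inside puncta? We already have. A hidden epitope could explain a blank result, but ours is a threefold enrichment in three experiments, and two separate siRNAs remove it while leaving the mCherry structures in place. A tagged p32 would add little to that evidence and would bring its own questions about expression and targeting.

I would keep the claim to what we measured, since presence in the puncta doesn't establish direct binding or a role in splicing. For lab meeting, the usual reading stands. Endogenous p32 is enriched in these puncta, it goes on the shortlist, and we start the splicing assays as planned.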